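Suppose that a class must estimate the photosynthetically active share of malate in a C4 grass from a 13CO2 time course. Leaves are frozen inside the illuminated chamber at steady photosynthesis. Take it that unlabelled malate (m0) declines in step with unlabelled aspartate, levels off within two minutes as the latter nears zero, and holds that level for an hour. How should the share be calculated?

Shading during harvest is the familiar worry, but these leaves are frozen in the light.

The natural calculation assigns everything labelled to one process, which exaggerates that process if others contribute. In C4 leaves, non-photosynthetic malate probably can label over minutes, making a late plateau only an upper bound. Laboratories differ on this, so one ordinarily checks it against 100 minus the intercept of malate m0 regressed on aspartate m0 over the first 20 s.

That error, however, requires malate that goes on labelling after the photosynthetic pool has filled. Here malate keeps pace with aspartate and stops when it stops, so the early line would end at the plateau itself. Average the plateau m0 percentages, subtract from 100, and report the result with its replicate uncertainty.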